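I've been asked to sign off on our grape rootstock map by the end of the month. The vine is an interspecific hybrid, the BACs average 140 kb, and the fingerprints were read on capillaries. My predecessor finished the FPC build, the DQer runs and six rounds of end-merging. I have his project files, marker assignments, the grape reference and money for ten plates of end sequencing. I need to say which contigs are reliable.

Does a finished DQer run mean the questionable (Q) clones are dealt with? No, it only means stricter cutoffs were tried. A false join with plenty of shared bands could date from the first build, appear nowhere in the merge log, and survive 1e-60.

So my first job is a column of Q clones divided by total clones. Contigs over roughly 20% get most of the wells, except tiny ones with a single Q. Contigs with conflicting linkage groups come next.

I'll sample along each contig, mask repeats, and keep clones whose ends align uniquely, correctly oriented and within 280 kb. At least two clones on each of two chromosomes means a chimera, and I'll watch for distant clusters on one chromosome. One stray clone just gets removed. Allelic clones sharing an interval are fine. If rebuilding won't separate a confirmed chimera, I'll cut between the anchors and recheck the pieces.

Labs disagree about how well Q fraction predicts trouble. Two plates will therefore cover random low-Q contigs and late merges, and similar failure rates there will mean widening my search.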